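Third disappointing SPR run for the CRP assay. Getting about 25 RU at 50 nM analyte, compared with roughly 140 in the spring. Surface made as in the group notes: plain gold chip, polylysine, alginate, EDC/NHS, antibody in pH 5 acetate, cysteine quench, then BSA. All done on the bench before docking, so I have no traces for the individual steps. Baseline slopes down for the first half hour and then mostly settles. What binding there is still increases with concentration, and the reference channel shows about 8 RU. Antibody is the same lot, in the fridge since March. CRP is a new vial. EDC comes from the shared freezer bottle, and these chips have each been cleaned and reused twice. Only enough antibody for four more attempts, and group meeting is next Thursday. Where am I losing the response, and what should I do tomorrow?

My best bet is too little antibody on the chip, with these causes in order:

1. The shared EDC has hydrolysed. Use an unopened bottle, warmed before opening, and dissolve it just before use.
2. The coating is lifting, as the drift suggests. Cysteine can displace polylysine from gold, so quench with 0.1 M ethanolamine at pH 8.5 and use a new chip.
3. The CRP or antibody is weak. Check the new vial's concentration, then test both by dot blot or ELISA.

Tomorrow, check the proteins, then couple one chip in the instrument with both fixes. Little retained antibody implicates coupling, a falling baseline means film loss, and stable loading without binding points to the proteins. If the film still sheds, switch to a carboxyl-terminated thiol monolayer.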